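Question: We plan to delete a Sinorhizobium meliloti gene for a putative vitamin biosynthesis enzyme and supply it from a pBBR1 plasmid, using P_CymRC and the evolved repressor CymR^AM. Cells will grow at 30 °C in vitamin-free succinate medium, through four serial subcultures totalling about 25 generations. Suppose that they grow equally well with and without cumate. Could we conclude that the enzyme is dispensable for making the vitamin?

Best answer: Most people would ask about enzyme or vitamin carried over from the starter, but 25 generations will dilute both to practically nothing.

I'd look harder at your reliance on an evolved regulator to supply the "absent" condition. Changes that make a switch answer to less inducer can also make it close less completely, even when they lie outside the part that binds DNA. Unlike carryover, continuing synthesis is never diluted away.

Here the switch is CymR^AM, and a trickle of enzyme might make all the vitamin a cell needs. You could then call a necessary enzyme dispensable, so no, the conclusion wouldn't follow.

On pBBR1 in E. coli and Burkholderia, this repressor's two substitutions, S110G and A171V, raise uninduced expression, and the evolved circuit has a narrower cumate titration range. In Sinorhizobium that is only a suspicion, so test it. Keep P_CymRC and the codon-optimized repressor gene, but restore both Ser110 and Ala171, which gives the tightest circuit tested in those other hosts. Compare this version with the evolved and canonical circuits on the same backbone, using a western blot of uninduced cells. If the ranking carries over, the reverted version should give the least protein. Even an undetectable amount can be active, so grow the deletion strain carrying an empty circuit alongside, with vitamin in its starter only. If that strain stops growing while your uninduced one continues, leak is supplying the enzyme.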